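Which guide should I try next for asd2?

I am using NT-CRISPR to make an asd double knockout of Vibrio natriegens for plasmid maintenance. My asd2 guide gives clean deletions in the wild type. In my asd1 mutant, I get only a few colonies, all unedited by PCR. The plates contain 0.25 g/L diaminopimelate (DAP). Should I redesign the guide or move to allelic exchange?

Keep your guide, since it already works in the wild type. Your double mutants are probably dying. They cannot make DAP for their walls, and supplementation seems ineffective in this organism, perhaps for lack of transport. Another editing method would face the same obstacle.

First establish constitutive asd1 on a compatible plasmid lacking your guide target and repair arms. Then repeat the edit, selecting for both plasmids, and genotype the colonies. The explanation is still an inference, so include an empty-vector strain on DAP. Deletions appearing only with complementation would support it.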